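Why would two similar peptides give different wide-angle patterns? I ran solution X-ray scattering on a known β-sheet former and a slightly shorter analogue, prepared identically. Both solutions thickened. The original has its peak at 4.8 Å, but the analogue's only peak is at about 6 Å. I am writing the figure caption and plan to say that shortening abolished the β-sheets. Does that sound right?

You cannot conclude that yet. β-sheet fibrils can lack the 4.8 Å reflection, because its visibility depends on overall packing. Your 6 Å peak may be the distance between stacked sheets, even though 8–12 Å is more familiar, although that assignment is tentative.

Remove trifluoroacetate and take an infrared spectrum in D₂O, matching the scattering sample's conditions and age. A strong, narrow band near 1620 cm⁻¹, plus fibrils in cryo-EM, means you have differently packed β-sheets. Until then, say that the packing changed and β-sheets remain possible.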